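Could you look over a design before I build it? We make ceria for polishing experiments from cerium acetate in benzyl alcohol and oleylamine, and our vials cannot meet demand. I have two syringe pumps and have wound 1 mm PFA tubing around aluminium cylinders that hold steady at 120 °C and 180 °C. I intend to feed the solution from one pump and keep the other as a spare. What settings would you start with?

Put water in that second pump, because the reaction solution alone will plug the heated coils. Join precursor at 2 mL/min and water at 1.5 mL/min in a cold tee upstream of both cylinders. Allow the water to boil. Steam is thought to keep the channel clear by driving the still-liquid reaction droplets forward, so fit no back-pressure regulator. Cool the stream and clamp the outlet in a vented flask behind a hood shield. Expect uniform crystals, larger than those from your vials, and confirm that by microscopy.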